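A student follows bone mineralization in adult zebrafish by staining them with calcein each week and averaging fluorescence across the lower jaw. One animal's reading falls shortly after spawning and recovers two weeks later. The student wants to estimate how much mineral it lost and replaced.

**What else could explain the dip?**

Calcein also labels the dead, keratinized caps of breeding tubercles. Shedding removes their fluorescence within a day, and staining recovers in 7–14 days.

**Would subtracting the first image help?**

No. The skin's contribution varies between sessions, so it would still resemble changing mineralization.

**What should the student measure?**

The student should isolate bone, either by masking the epidermis in confocal stacks before projection or by omitting every area that ever carries tubercles, including their glow. Histology can check that the remaining label lies in bone.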